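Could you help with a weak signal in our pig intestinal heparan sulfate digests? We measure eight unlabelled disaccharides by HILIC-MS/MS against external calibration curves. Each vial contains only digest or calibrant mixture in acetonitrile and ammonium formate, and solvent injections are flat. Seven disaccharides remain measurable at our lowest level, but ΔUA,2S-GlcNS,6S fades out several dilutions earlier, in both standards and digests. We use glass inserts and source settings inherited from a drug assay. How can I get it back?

Work on the recovery and ionisation of that disaccharide. When every vial receives a fixed dose of a structural analogue, background from that dose can set the detection floor for the analyte most like it, and that needs checking first. You calibrate externally and add no analogue, so this cause is absent. Sulfate loss, adducts and adsorption are the right suspects. Since pure standards also fade, start with those.

1. Inject a moderate amount of the trisulfated standard alone and acquire full scans. Identify its charge states, its sodium and ammonium adducts, and any coeluting ions that have lost about 80 Da. For a doubly charged ion, that loss shifts m/z by about 40.

2. If sulfate loss is substantial, reduce the cone or declustering voltage in steps, then try a lower source temperature. Keep the settings that give the best signal-to-noise ratio for the intact ion.

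3. If sodium adducts take much of the signal, prepare fresh mobile phase from LC-MS reagents and flush the system. Select the strongest reproducible precursor and optimise its collision energy.

4. Prepare the same low standard in glass and polypropylene inserts. Inject each immediately and after a typical wait in the autosampler. A loss that depends on the container points to adsorption. If the peak tails badly in both, examine the column and metal surfaces in the flow path.

5. Once standards behave, add a known amount of the disaccharide to a finished digest. Divide the increase in area by the area of the same amount in solvent. A value well below one indicates suppression and calls for better cleanup.

6. Rebuild the external curve with closely spaced low levels, and confirm the lowest usable level with independently prepared replicates.

Change one setting at a time so that you can tell which helped.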